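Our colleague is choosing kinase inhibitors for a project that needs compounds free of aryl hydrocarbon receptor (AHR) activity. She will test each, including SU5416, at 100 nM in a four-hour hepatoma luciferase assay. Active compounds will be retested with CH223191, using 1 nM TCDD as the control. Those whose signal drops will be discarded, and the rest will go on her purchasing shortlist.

This rule could put a real AHR agonist on the shortlist. SU5416 binds AHR and needs it for reporter activation, but at 100 nM it can escape most inhibition by CH223191 while the TCDD control is blocked. It is unsettled whether that reflects the ligand or a saturating dose. Not every lab sees the same result, so she should check it in her line.

She should keep the four-hour reading and test each active compound at its working dose and lower doses, with and without 10 µM CH223191. Antagonist-alone and viability controls belong on each plate. Provided TCDD is inhibited, nontoxic blockade of a candidate supports discarding it.

The important change concerns active compounds that remain unblocked. These need testing in AHR-deficient reporter cells with and without restored AHR. For SU5416, she can use 3 µM against vehicle for 18 hours. Other compounds need conditions that give a signal of their own.

She should hold those purchases until the comparison is done, then drop every compound that induces only when AHR is present.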